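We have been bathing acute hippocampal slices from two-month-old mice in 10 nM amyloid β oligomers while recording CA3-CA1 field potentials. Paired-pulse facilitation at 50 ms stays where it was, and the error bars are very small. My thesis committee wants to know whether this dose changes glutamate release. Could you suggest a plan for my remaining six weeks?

Your result leaves that question open, however precise it is. Release can increase at this dose, although much higher doses can decrease it. Prior desensitization of AMPA receptors by oligomers could offset the drop in paired-pulse ratio (PPR) that you would expect. That mechanism lacks replication, and labs get conflicting answers on whether desensitization normally lowers PPR, so check it on your rig.

1. Give most of your time to FM1-43 unloading in treated and vehicle slices. Faster unloading indicates greater release independently of the receptors, and it outweighs PPR if they disagree.
2. For support, block desensitization in both groups with 100 µM cyclothiazide. Wait at least 10 minutes and watch for population spikes. Record pairs at 25, 50 and 100 ms before and 30 minutes after treatment, dividing mean second slope by mean first slope.
3. Run time-matched slices without cyclothiazide to distinguish its effects from drift.
4. In separate slices, add cyclothiazide last and test ΔPPR(vehicle) − ΔPPR(oligomers), where Δ is the change it causes. Masking predicts a positive value. If control PPR fails to rise, your data do not support that mechanism.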